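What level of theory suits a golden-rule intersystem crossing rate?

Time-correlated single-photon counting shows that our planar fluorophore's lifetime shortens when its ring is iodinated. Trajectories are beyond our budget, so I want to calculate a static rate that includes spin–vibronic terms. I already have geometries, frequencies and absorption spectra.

People usually pick whichever functional fits absorption and keep only nearby triplets, but that tests just ππ* states, which scarcely couple to one another. Your spin–vibronic terms borrow strength from high iodine lone-pair (nπ*) states, with mixing near (spin–orbit coupling/gap)². Because these are charge-transfer excitations, B3LYP may underestimate them by over 1 eV, however good its spectrum looks.

Find the nπ* and C–I σ* states of both spins with ADC(2). Require your functional to reproduce them, starting with roughly half exact exchange, and include them among your intermediate states.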